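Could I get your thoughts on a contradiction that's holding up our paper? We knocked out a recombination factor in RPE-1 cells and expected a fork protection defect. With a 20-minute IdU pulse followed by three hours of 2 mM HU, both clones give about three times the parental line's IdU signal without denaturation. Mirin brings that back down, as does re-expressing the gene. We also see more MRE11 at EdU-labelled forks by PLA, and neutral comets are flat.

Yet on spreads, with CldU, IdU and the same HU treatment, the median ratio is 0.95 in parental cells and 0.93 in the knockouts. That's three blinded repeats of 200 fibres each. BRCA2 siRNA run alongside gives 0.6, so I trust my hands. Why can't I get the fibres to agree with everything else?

Both results are probably right, and my best bet is that MRE11 resects only one strand of a reversed fork's arm. The surviving strand gives native IdU signal and keeps the tract looking full length.

To test this, remove that strand with S1 nuclease. After HU, permeabilise the cells and digest with 20 U/mL S1 for 30 minutes at 37°C before spreading. Compare parental and knockout cells with and without S1 and 50 µM mirin, plus no-HU controls, since S1 also cuts daughter-strand gaps. Extra shortening in the knockouts that needs S1 and is rescued by mirin supports degradation.

Also deplete SMARCAL1 or ZRANB3 and repeat the native staining and comets. Losing the excess signal would point to reversed forks. Check that total IdU incorporation is comparable.

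If S1 changes nothing, resection may be limited or slow. Losing 500 bases from a 25 kb tract changes the ratio by only 0.02. Try 4 mM HU for five and eight hours. Mirin-sensitive shortening beyond that in parental cells would support a mild protection defect. If that is flat, combing separates sisters and may reveal strand-specific loss, while electron microscopy can show single-stranded regressed arms directly.

I wouldn't hold the paper for those last two. Your clones, rescue and controls support "MRE11-dependent exposure of nascent ssDNA without detectable breakage". The fibres belong in the paper too, but run S1 first, since undigested tracts can't rule out degradation.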